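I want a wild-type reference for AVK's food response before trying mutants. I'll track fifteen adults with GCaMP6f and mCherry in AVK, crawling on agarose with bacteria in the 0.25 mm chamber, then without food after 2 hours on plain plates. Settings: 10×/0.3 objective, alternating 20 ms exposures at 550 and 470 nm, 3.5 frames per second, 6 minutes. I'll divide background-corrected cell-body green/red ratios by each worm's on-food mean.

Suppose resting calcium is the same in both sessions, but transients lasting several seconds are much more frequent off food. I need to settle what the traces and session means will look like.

Let's follow the worm. It crawls in bacteria for six minutes, spends two hours without food, and then enters a food-free chamber, so it is still deprived when we image it. Handling will arouse it briefly, but that happens before both sessions. Blue light can also disturb it, although 20 ms pulses total at most about 25 seconds per colour per session. At ordinary intensities through a 10× objective, we expect little stimulation or bleaching.

Off food, it moves differently and loses its bacterial background, so could the ratio shift without calcium? We subtract that background, and mCherry cancels most focus and position effects. At roughly 0.2 mm per second, the cell moves about 4 µm during an exposure, which is tolerable if we locate it separately in each channel. Residual errors should mainly produce frame-to-frame jitter, well short of a substantial GCaMP6f rise lasting seconds. Each such event spans several to a dozen or more frames, so we will resolve it.

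We should therefore see the same floor in both sessions, with occasional peaks on food and frequent peaks off food. Each on-food mean is exactly 1 by construction, and the shared floor lies slightly below 1 because that mean includes some transients. The off-food mean will exceed 1. For illustration, if events double the ratio and occupy 5% of the time on food and 40% off food, we get a floor of 0.95 and an off-food mean of 1.33. That higher mean reflects more time spent in transients, with resting calcium unchanged.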